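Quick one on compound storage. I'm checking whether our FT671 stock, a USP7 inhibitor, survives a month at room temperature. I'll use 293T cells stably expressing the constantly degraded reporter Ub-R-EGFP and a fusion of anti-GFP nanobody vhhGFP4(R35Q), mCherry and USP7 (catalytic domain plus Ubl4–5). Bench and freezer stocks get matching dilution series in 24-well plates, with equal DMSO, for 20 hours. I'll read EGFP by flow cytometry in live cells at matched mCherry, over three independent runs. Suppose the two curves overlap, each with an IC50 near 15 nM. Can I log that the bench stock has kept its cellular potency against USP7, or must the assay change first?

Our two stocks meet the same cells, DMSO concentration and incubation, so the main thing to consider is whether they could look alike despite differing in active drug. The nanobody brings USP7 to a reporter that would otherwise be destroyed, and inhibition should make EGFP fall. FT671 binds the catalytic domain, which the fusion retains, so leaving out the other domains doesn't remove its target. Twenty hours also allows plenty of time for a short-lived reporter to respond.

A falling signal could reflect toxicity or loss of the fusion, but we are comparing live cells at matched mCherry, and nonspecific damage is an unlikely explanation for a midpoint of 15 nM. Endogenous USP7 will be inhibited too, though equally in both arms. For a breakdown product to fool us through another route, it would have to replace the lost activity across the whole curve, which is quite a coincidence to ask for.

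Could the assay have a floor? If abundant fusion were soaking up inhibitor, the IC50 might reflect enzyme quantity more than affinity. That would matter when ranking different compounds, but here a half-degraded stock would still need twice the nominal dose. A full dilution series would show that shift, whereas a single saturating dose could hide it.

As for storage, both stocks might have deteriorated together, but such high cellular potency argues against a badly spoiled freezer reference. Bench DMSO can absorb water and dilute or precipitate the compound, yet either would move its curve to the right. DMSO evaporates too slowly from a capped tube to plausibly compensate. Three independent runs could miss a small loss, but should reveal one of practical importance.

Yes, we can log it with good confidence, and the assay needs no change. Record that after one month at room temperature, the FT671 stock showed cellular potency against USP7 indistinguishable from the freezer stock, with a reporter IC50 near 15 nM over three independent runs.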